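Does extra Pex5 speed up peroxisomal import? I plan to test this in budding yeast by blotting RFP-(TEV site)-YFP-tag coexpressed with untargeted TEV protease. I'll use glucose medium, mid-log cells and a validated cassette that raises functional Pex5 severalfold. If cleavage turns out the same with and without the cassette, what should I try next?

Best answer: Most people would ask whether the overexpression works, but your cassette is already validated. I'd look at the assumption that moving a substrate takes it out of its enzyme's reach. A transporter that accepts whole complexes may move the pair together, and then faster transport changes where the reaction happens while barely changing how much happens.

Pex5 carries folded cargo, and probably brings along TEV protease sitting on your reporter. Cutting inside the peroxisome could erase the benefit on a gel, and you'd wrongly decide that the receptor isn't limiting. Blots can miss about a tenfold difference between tags, although whether extra Pex5 helps is still open.

Put the strains under a confocal microscope next. Diffuse RFP was cut loose before import, while punctate RFP got in first, whether or not it was cut later. Try protease levels spanning about a hundredfold, plus zero, and settle on one where you can measure both pools. Mask peroxisomes using YFP and compare background-corrected ratios of peroxisomal to cytosolic RFP. Provided that peroxisome volume and reporter expression stay similar, faster import should show as a higher ratio with the cassette.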